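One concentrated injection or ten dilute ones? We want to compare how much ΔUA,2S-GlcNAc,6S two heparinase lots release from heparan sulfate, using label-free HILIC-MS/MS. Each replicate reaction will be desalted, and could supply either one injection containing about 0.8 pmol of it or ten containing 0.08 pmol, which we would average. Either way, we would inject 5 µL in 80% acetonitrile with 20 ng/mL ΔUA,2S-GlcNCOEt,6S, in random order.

Best answer: The usual objection to concentrating is that buffer salts suppress ionisation, but you are removing them.

The choice turns on the fact that splitting divides your sample while each portion gets a full helping of a closely related standard. Averaging reduces random noise, but it leaves intact any offset that arrives with every portion.

Each injection brings about 0.17 pmol of the N-propionyl counterpart of your product. In the dilute scheme, its background would weigh ten times more heavily against the real signal. Both yields would be overstated and their ratio pulled towards one, so a weaker enzyme lot might seem acceptable.

Take the concentrated injection. This standard can dictate the lowest measurable amount of the very disaccharide you want, probably by carrying a little of it. Allow for needing around 0.25 pmol, even though the other disaccharides can be measured at a tenth of that. Since your own floor may differ, start with replicate blanks holding just the spike. Keep its final concentration identical in reactions and calibrants, and subtract the blank's product-to-standard area ratio from both. Compare the lots only when each exceeds 10s/slope, where s is the standard deviation of that ratio in the blanks and the slope comes from your calibration.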